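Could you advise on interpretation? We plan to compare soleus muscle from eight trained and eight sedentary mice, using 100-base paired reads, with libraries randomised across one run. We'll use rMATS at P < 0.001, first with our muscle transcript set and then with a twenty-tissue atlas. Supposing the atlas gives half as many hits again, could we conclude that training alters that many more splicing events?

Batch effects are the usual worry, but your libraries are randomised and both analyses use the same ones.

What does change is the catalogue of things to be tested, which grows to include things your sample lacks. A test can find that counts differ without establishing that the object they were assigned to exists, probably because an absent object collects signal from real ones that overlap it.

Here, a brain isoform could share a junction with a muscle isoform that responds to training. The resulting event may look significant although muscle never makes one of its paths, so your total would probably overstate the response.

Because rMATS builds events from the annotation, unexpressed isoforms can add both real and nonexistent events to the list, and P < 0.001 won't remove all of the latter. Run both annotations on the same alignments, match events by coordinates, allowing the paths to swap labels, and flag the atlas-only calls. Check each whole path against long reads or independent muscle evidence. Failing that, pool the groups and require split reads at every defining junction. This filter is unvalidated, so confirm important events by RT-PCR, and count an extra hit only when both paths have support.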